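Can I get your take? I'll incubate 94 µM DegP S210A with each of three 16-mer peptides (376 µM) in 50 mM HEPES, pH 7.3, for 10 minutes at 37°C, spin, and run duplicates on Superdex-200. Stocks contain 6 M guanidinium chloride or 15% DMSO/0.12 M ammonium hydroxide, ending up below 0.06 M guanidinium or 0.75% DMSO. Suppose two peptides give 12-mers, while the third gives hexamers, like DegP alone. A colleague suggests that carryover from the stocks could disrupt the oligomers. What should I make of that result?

Let's start with what the column sees. It reports the size of DegP particles that survive the run, so a peptide that does nothing should leave us with the DegP-alone hexamer peak. Real disruption should give us trimers, monomers, aggregates or lost protein. For carryover to explain the third sample, it would have to block cage formation while leaving hexamers intact.

Now we can put in the amounts. Guanidinium below 60 mM acts mostly as a modest salt addition, far below the roughly molar levels usually needed for unfolding. DMSO below 0.75% is similarly mild. That DMSO figure means at least a twentyfold dilution, so we carry at most 6 mM ammonium hydroxide into 50 mM HEPES near its pKa. We would expect a rise of roughly 0.2 pH units at most. These small molecules also separate from the protein on the column. None is likely to switch assembly off, and it is hard to see them creating discrete 12-mers either. If the third peptide shares a solvent with a successful one, we already have a useful internal control.

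We should also ask whether the third peptide stayed available. A 16-mer needing these stock solvents could precipitate on dilution and be removed by the spin. We start with four peptides per subunit, so we would need to lose most of it to see no cages at all. Nothing described suggests that happened, though measuring peptide in the supernatant would settle it if we see cloudiness or a pellet.

So we can take the result as it stands: two peptides drive DegP S210A into stable 12-mers, and the third does not under these conditions. Carryover is too small to be a persuasive explanation. We just shouldn't equate the hexamer peak with no binding, since the third peptide could bind weakly or bind without stabilising a cage.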